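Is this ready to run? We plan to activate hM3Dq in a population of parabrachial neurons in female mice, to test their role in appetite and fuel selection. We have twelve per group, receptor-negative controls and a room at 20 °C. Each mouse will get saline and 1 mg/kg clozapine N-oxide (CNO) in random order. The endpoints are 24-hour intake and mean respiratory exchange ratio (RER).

Your design varies whether the cells are stimulated, but never how much. Powerful stimulation sometimes brings on a body-wide shutdown that milder stimulation does not, and that can reproduce the signs of a dedicated function.

For you, those signs are less eating and a lower RER, both of which a cold, energy-conserving mouse also shows. Receptor-negative animals would look normal either way, so you could credit the circuit with more specific control than it has.

With BDNF neurons of the solitary tract nucleus, the routine 1 mg/kg suppresses metabolism, probably by moving mice towards torpor, and about 0.03 mg/kg separates feeding effects from that suppression. Your population may differ, but a room below thermoneutrality is another reason to check.

Add a pilot with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Measure body temperature before injection, then 2 and 24 hours later. Plot energy expenditure hourly, because a two-hour trough can vanish in a daily mean. Then run your crossover at the smallest effective dose that disturbs neither temperature nor expenditure.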